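It would be easy to take the main compound in an oxygenase assay for the enzyme's product. Yet if the enzyme makes a peroxide ring, the customary excess iron can leave an isomer instead, probably by splitting the ring. The mass still fits, so the wrong function gets assigned.

Peptide work has a related trap. Trialkylamines added as bases can bring trace aldehydes, which condense with amino termini and give misleading heavier peaks. In both cases, something included to help generates a believable relative of the real molecule.

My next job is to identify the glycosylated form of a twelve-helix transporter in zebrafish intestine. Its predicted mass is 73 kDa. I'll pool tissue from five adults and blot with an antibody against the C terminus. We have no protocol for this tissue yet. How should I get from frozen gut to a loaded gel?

My helper will be whatever dissolves and unfolds the protein, and it too could have a second effect. Where those cases had a weak bond or an exposed amine, I have greasy helices that can stick together. I could then name a clump as the mature transporter and write off the depleted monomer as proteolysis. There's no contaminant to scavenge, as there is with the aldehyde, so I must soften the conditions themselves.

Direct SDS extraction and heat, even 65°C, can turn most of a multipass protein into a discrete band about 25% above the monomer. It looks like a glycoform, while the actual glycosylated monomer falls short of prediction. To learn whether mine behaves this way, I'll split the tissue. Membranes from half will get 1% dodecyl maltoside with inhibitors overnight at 4°C, a clearing spin, and a night in reducing SDS buffer at room temperature. The rest goes into hot SDS. I'll compare them before assigning anything, counting upper bands that replace lower ones after harsh treatment as likely aggregates.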